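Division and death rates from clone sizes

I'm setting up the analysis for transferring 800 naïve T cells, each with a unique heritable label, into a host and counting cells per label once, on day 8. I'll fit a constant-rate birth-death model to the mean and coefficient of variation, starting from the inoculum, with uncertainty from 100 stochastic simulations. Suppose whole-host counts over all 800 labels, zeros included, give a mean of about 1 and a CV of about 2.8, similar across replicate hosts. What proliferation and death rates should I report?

A mean of 1 forces division and death rates to be equal in your model. The variance is then 2bt, so 2.8² = 16b gives about 0.49 per day for each, with roughly 80% of labels extinct.

However, starting from the inoculum assumes that every cell engrafts. Many transferred T cells are normally lost at the outset, and their labels give zeros even in a perfect whole-host count. Your fit treats those zeros as ongoing turnover.

This changes the result substantially. If only 20% engraft and then divide at 0.20 per day with no death, each founder leaves about five cells. The overall mean is again 1 and the CV about 2.8. Even the clone size distributions match, so neither replicate hosts nor simulations can separate these explanations.

You should not report either rate from these data alone. The 0.49 values apply only with complete engraftment, and division could be about 0.2 to 0.5 per day, with death from zero to 0.5. Measure engraftment in parallel hosts at about day 1, then refit with that fraction included.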